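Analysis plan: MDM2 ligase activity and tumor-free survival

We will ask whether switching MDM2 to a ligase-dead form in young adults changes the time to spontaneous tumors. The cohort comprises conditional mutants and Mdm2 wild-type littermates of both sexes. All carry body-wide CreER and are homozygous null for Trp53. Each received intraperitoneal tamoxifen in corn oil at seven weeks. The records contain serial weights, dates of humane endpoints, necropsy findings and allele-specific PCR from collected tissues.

We first considered whether induction could distort survival. When a new allele lets p53 accumulate, tamoxifen in oil delivered into the abdomen can injure the gut in mutants alone, and equally dosed controls will miss the artifact. These animals have no p53 to accumulate. That concern therefore does not apply, and we will analyze the intraperitoneal cohort as it stands, without a second route.

Time will run from the first injection to death or a humane endpoint with a confirmed tumor. Animals alive at study closure will be censored. Removals for other causes, including hernias in treated males, will be censored on that date and tabulated separately by genotype.

We will plot Kaplan–Meier curves and compare genotypes with a log-rank test stratified by sex. A Cox model with the same stratification will provide the hazard ratio and its 95% confidence interval, after a check of proportional hazards. All-cause survival will be a secondary outcome. We will report recombination in terminal tissues and interpret differences as effects of genotype on this background.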